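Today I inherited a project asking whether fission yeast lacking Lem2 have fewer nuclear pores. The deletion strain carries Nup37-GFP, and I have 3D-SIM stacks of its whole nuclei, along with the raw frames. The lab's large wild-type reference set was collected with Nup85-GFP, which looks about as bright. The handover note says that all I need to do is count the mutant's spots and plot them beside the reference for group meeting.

That plot could show a difference even if the deletion did nothing. Counts depend reproducibly on which nucleoporin is tagged, and similar brightness or a shared subcomplex does not make them interchangeable. The cause is unknown, and the evidence covers one species and one pipeline with little replication, so I must measure our offset myself.

My priority is a wild type carrying Nup37-GFP. I will establish its baseline over independent replicates, with the Nup85-GFP strain alongside. Then it goes into every mutant experiment, and I will compare cells at one cell cycle stage, since pore number climbs through interphase.

To count, I will record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep around it, and repeat down to 25% of that nucleus's maximum. After checking these starting settings by eye, I will lock them. Next I will fit a convex hull, dropping up to 10% of spots as strays if that puts a larger fraction on the hull. Count divided by hull area gives density, which allows for nuclear size. I must watch for lobed nuclei, which a hull misrepresents.

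The result to report across replicates is each density divided by the mean of the Nup37-GFP wild type from the same experiment. Any confirmation with Nup85-GFP means comparing ratios with ratios.

Neighboring pores merge, so I expect to miss roughly 10–30% at 4–7 pores per square micrometer, and more as density rises. I will simulate nuclei with known counts and our blur and noise, then divide my counts by the fraction recovered. Random placement understates losses from clustering, and corrected numbers still need the marker stated.

Finally, I will check background-subtracted total nuclear fluorescence per surface area in the unreconstructed images. If it holds steady while spots decline, pores may be clustering. To learn whether our two markers detect the same pores, I can label both in different colors in one strain and match spots within 250 nm.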